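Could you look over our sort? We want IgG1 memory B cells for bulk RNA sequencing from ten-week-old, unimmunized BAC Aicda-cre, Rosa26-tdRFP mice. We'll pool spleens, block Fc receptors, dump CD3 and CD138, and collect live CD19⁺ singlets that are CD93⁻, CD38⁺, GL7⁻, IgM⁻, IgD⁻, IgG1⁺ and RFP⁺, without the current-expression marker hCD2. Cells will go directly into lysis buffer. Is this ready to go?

**Reply:** A permanent label always makes me ask who else could have acquired it, because those cells get credited to the intended population. With this driver, B cells can be marked while developing and then persist as naive cells, making up most of the RFP⁺hCD2⁻ pool in young mice. Experience differs between labs, so anyone defining memory by that pool should check labeling in transitional cells.

For those cells to spoil a sort, however, they must pass the remaining gates. Naive B cells carry IgM and IgD, and you exclude both while requiring IgG1. Switching is independent evidence of activation, and your other gates remove germinal center and plasma cells. Run it as written, and describe the product as IgG1 memory.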